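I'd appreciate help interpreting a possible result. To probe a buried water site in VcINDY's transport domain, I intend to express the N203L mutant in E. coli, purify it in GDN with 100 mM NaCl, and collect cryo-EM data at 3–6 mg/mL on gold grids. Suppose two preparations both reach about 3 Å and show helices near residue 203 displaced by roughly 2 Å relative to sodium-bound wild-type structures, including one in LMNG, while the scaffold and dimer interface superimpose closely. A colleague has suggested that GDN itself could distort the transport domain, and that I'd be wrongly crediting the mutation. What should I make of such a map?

I'd start by asking what GDN would have to do to produce this map. Detergents can shift the conformational balance of an elevator transporter, but I'd expect that to appear mainly as movement of the whole transport domain against the scaffold, or as changes at lipid-facing edges. Here it would have to move helices around a buried residue, just where the substitution sits. GDN is mild and, like LMNG, generally preserves membrane protein folds. Replacing a buried asparagine with leucine, by contrast, removes hydrogen bonds and forces repacking, which can readily move neighbouring helices by 2 Å. Detergent is much the less likely cause.

Next I wonder whether the shift could be modelling error. At 3 Å, individual side chains can be uncertain, but a concerted 2 Å helix displacement should be clear if the local density is good, and it appears in both preparations. I'd align the transport domains on their own to separate internal rearrangement from a rigid swing.

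So I'd read this as a real, local rearrangement caused by N203L, consistent with Asn203 helping to organise that pocket. Wild type in the same GDN buffer would formally answer your colleague, and I'd expect it to match the existing structures. I'd stop short of attributing the shift specifically to water loss, since leucine also changes packing and could affect sodium binding, and a missing water peak means little at this resolution.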